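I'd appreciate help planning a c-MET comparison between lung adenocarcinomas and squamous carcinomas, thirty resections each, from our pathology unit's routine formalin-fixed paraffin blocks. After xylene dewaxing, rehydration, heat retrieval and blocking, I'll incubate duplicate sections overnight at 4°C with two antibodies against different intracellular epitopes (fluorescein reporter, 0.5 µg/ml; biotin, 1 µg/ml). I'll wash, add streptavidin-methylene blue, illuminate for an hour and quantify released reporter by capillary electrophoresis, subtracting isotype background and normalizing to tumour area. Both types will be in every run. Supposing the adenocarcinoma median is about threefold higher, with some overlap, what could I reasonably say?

I'll start with what the processing does to the tissue. Formalin crosslinks c-MET as well as preserving it, xylene and alcohols strip lipids, and heat reverses the masking only partly. Since I need both epitopes accessible, uneven fixation could certainly move an individual tumour's value. To create the group difference, though, it would have to cost squamous tumours about two thirds of their signal relative to adenocarcinomas. These are all resections from one unit, retrieved and run together, so I expect scatter much more than a bias that large. Lipid removal, if anything, helps antibodies reach intracellular epitopes.

Next I wonder what else the detection reagents bind. Retrieval can expose endogenous biotin to streptavidin, methylene blue has some affinity for nucleic acids, and antibodies can cling to keratin, necrosis or the slide. But release requires reporter and photosensitizer to be very close together. Blocking and washing make those chance pairings sparse, and isotype subtraction accounts for much of what remains. The washes should remove little crosslinked receptor.

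Then there is the hour of light, which can bleach fluorescein and warm or evaporate the buffer. Those effects should be shared within each run. Carbon pigment in smokers' lungs could absorb some light or released reporter, but it is usually patchy and occupies little of the tumour, so I can't see it producing a threefold gap.

I would therefore say that, in this series, adenocarcinomas had about threefold higher median c-MET signal per unit tumour area than squamous carcinomas, most reasonably reflecting more c-MET protein. I'd report the ratio with its confidence interval and show the individual values. The overlap means this is a group difference that cannot reliably classify a single tumour, and because the antibodies measure total receptor, it does not establish activation or drug sensitivity.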